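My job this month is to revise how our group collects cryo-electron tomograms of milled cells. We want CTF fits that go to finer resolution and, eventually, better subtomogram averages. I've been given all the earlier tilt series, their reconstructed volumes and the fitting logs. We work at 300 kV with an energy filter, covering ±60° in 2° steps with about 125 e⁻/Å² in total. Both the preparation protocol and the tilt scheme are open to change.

Most people would start by taking fewer tilts so that each image gets more electrons. On lamellae, though, moving between about 1 and 9 e⁻/Å² raises the confidence score of an untilted fit while its resolution stays roughly put. That resolution tracks local thickness. A deep slab contains a range of defocus values, which probably smears the outer Thon rings however long I expose.

First, I'll pull the image at zero tilt relative to the lamella plane from each series, allowing for the milling angle. Its score and fitted resolution go in separate columns.

Second, I'll measure local thickness in the matching tomogram and plot fitted resolution against it.

Third, I'll read off the thickness that delivers the resolution we need, then mill to it or pick thinner areas. This is the change I expect to matter most. About 180 nm is a sensible opening ceiling for averaging, although it isn't a proven CTF threshold.

Fourth, I'll verify that the new lamellae really are thinner and that their fits reach further. I'll compare doses only between equally thick areas, and a better score alone won't count as success.

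The tilt step can then be chosen for alignment and averaging. Over ±60°, n = 120/increment + 1, so 3° gives 41 images at 125/41, or about 3 e⁻/Å² each. Finer steps help patch tracking, steps of 5° or more hurt ribosome template matching, and per-particle tilt refinement seems to like more dose per image. I'll adopt 3° as the compromise, though smaller targets might prefer finer steps and gold fiducials could change the alignment trend.

The evidence is correlational and comes from one cell type, so my own plot must supply the expected gain. I also won't assume that dose is irrelevant at high tilt, below 1 e⁻/Å² or in thin purified samples.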